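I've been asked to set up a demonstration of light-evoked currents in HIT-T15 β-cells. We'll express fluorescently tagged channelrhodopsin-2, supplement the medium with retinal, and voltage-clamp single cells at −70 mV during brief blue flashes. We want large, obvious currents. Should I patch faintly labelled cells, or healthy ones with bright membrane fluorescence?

Chromophore shortage is the obvious concern, but the added retinal covers that.

I would be treating abundance as a guide to activity, though. That can fail when an introduced protein works through a partner the cell has little of. In this very line, light-activated STIM1 gives weaker calcium responses in brighter cells, unlike its near-uniform success in HEK293T. It probably gets out of balance with native Orai, since supplying matching channel largely evens out the responses.

For that to happen here, there would have to be a separate channel to outnumber. Channelrhodopsin is both light sensor and pore, so more of it in the membrane means more conductance, which the clamp measures directly. I'll patch healthy cells with bright membranes, hold them at −70 mV, and flash as planned.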